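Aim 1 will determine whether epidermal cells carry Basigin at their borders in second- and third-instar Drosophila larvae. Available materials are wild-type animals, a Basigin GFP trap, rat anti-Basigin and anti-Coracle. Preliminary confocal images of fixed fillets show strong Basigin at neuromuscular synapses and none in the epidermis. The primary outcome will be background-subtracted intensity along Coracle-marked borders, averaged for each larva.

Standard practice would fix first and accept bright synapses as the positive control, but fixation can abolish epidermal Basigin staining while sparing synaptic staining. We will therefore expose living fillets to primary, at 1:100 in plain saline, for 15 minutes at room temperature before rinsing and fixing. Subsequent buffers will substitute Tween-20 for Triton X-100, as this antibody reportedly requires. Only live-labeled fillets will supply the outcome, with fixed-first and no-primary controls imaged identically and the GFP trap checking localization. Synaptic signal will never be used to validate an epidermal negative.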